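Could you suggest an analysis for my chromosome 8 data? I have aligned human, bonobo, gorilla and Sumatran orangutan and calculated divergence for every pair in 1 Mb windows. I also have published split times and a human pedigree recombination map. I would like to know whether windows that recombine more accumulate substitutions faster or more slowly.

Calculate each pair's divergence–recombination covariance twice, for the whole chromosome and for its middle half, and plot both against split time. Each slope estimates twice the covariance between substitution rate and recombination.

Removing the ends can reverse your answer, because their heavy recombination and faster substitution can mask a negative interior relationship. An interior covariance that is negative and falls with time means slower substitution where recombination is higher, which suggests purifying selection. Findings differ between labs, so check other cutoffs and chromosomes, and report both versions.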